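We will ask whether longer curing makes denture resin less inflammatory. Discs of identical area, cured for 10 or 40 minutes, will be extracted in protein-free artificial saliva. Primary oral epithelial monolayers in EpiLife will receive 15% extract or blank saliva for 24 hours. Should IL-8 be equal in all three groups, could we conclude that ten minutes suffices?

Review: Unequal leaching surface is the usual objection, but your discs are matched. However, every group receives a substantial dose of carrier, and an active carrier can use up the response being measured. In infected mice, the solvent mixture DMSO/PEG can ease disease unaided, leaving a dissolved drug less to improve. Here, saliva-driven secretion could bury the response to undercured resin, and you would endorse too short a cure.

Equal readings would therefore be inconclusive. For unknown reasons, even protein-free saliva at 5–20% can increase IL-8 in these monolayers without reducing viability, by up to roughly 15-fold on limited evidence. Please titrate blanks from 1 to 20% against plain medium, and keep to a percentage within a preset tolerance. Failing that, extract in medium or qualify 3D tissue, where IL-8 doesn't consistently rise. Show that a known irritant remains detectable before comparing cures.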